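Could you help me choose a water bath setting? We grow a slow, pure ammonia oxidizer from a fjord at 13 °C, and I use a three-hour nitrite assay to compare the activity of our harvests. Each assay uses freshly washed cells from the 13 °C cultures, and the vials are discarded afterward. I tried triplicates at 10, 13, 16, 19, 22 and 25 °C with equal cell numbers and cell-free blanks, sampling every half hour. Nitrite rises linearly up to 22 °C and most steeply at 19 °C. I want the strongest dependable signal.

Use 19 °C, provided the routine calculations below bear out your plots.

With cold-adapted nitrifiers, the fastest initial temperature deserves suspicion when you intend to keep cells growing there. Growth can weaken over successive transfers, so a growth optimum needs stable rates through at least three passages. Your cells spend three hours in the bath and are then thrown away. Nothing is propagated at the assay temperature, so picking the highest measured rate answers your question.

1. Convert the readings to nitrite concentrations using standards prepared in the assay medium, and subtract the matching cell-free blanks.
2. Fit nitrite against time for each vial. Use untransformed concentrations, because biomass hardly changes in three hours and product should accumulate linearly.
3. Inspect the residuals. Exclude any setting where the curve flattens within the assay period, looking particularly at 25 °C. Confirm that only a small share of the ammonium was consumed.
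4. Divide each slope by the cell concentration to obtain activity per cell, then calculate the mean and standard deviation at each temperature.
5. Choose the highest mean among the settings that stay linear. If 16 and 19 °C are indistinguishable within the scatter, either will serve, so take whichever your bath holds more steadily.
6. At the chosen setting, run full-strength and half-strength suspensions. Halving the cells should roughly halve the slope. If it does not, check the oxygen supply and work with fewer cells.
7. Fix the ammonium concentration, pH, volume, mixing and equilibration time for all later harvests. Include blanks and standards each time, and verify the bath with a thermometer.

Record the results as three-hour ammonia oxidation activity at 19 °C in cells grown at 13 °C. Keep growing the cultures as you do now, and you can begin comparing harvests this week.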